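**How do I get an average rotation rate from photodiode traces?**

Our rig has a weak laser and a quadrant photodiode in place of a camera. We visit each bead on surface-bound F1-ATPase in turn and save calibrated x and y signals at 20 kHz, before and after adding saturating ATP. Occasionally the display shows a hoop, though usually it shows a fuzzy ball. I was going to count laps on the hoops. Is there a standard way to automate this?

**Best answer:** Include the fuzzy balls. Just as with a camera, they can contain most of your motors, and hoops can run slower than average. Lap counting reads low on fuzzy traces because noise creates spurious trips across the middle, so replace the counter too.

After rejecting double beads, Fourier transform x + iy and square the magnitude, keeping both frequency signs. Check your detector's handedness, then label the motor's side F and the other R. Compute sum(F − R)/sum(F + R) up to 10 kHz, omitting frequencies under 10 Hz or 5% of the typical rate, whichever is less.

Trim pausing records to their longest spell above a third of maximum speed. Fit F − R with a Gaussian, whose center gives turns per second. Average the beads that reach 0.15 for the whole record and 0.2 for the spell, with at least 80% of the difference area under the Gaussian. Get stricter if more than a stray pre-ATP record passes.

This needs persistent one-way rotation well under 10 kHz. How much hoops mislead may depend on the rig, so compare their spectral rates with those of your other accepted beads.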